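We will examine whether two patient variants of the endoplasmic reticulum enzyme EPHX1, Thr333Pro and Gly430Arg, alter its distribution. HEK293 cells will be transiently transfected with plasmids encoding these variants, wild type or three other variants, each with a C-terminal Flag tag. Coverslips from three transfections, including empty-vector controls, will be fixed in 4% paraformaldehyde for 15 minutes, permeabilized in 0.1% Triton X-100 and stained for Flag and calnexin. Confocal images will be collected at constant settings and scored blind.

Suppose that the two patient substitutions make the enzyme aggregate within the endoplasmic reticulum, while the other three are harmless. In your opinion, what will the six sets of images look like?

Paraformaldehyde preserves the endoplasmic reticulum, and Triton gives the antibodies access to the tag. Transient overexpression can itself clump a membrane protein in the brightest cells, but all six constructs share that tendency, and blind comparison with wild type across three transfections should separate it from aggregation caused by a substitution.

Wild type and the three harmless variants should therefore show a fine, continuous Flag network extending from around the nucleus and overlapping calnexin. Empty-vector cells should show calnexin with only background Flag staining. Thr333Pro and Gly430Arg should stand apart, with Flag concentrated in bright puncta or larger clumps within the calnexin-positive network, giving four reticular sets and two clumped ones.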